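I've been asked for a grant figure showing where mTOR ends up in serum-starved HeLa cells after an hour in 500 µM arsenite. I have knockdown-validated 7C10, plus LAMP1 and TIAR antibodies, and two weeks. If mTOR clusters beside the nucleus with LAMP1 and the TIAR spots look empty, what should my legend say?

Dashing off "mTOR stays out of granules" would mistake one antibody's view for the protein's whole distribution. Under these conditions 7C10 stains late endosomes and lysosomes, yet another mTOR antibody stains granules. Our knockdown validation cannot speak for a pool that 7C10 misses.

So I'll get an antibody reported to show granule mTOR, for which sc-1549-R seems the likely pick, and run it and 7C10 on separate, matched coverslips, both with LAMP1 and TIAR. The figure gets two rows, and the legend will tie each location to its antibody.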